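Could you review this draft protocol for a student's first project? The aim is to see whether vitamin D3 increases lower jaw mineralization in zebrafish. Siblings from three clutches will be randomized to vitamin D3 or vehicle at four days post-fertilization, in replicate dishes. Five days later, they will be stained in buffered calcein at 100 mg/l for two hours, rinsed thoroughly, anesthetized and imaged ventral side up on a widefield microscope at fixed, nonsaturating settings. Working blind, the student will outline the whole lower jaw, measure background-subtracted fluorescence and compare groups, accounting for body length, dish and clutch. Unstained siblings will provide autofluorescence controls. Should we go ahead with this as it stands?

I first need to know whether there is anything to measure at nine days post-fertilization. Much of the lower jaw is still cartilage, which calcein does not label, but the dentary has begun mineralizing alongside Meckel's cartilage by then. I should have a real signal, with room for it to increase.

Is the stain adequate? At 100 mg/l it is much more dilute than the familiar brief calcein bath, but two hours is a long exposure, and the dye accumulates on mineral. Buffering deals with its acidity. Since staining comes at the end and is identical between groups, I see little opportunity for the dye itself to create a treatment difference.

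Outlining the whole jaw includes unmineralized tissue, but that contributes little after background subtraction. An anatomical outline also spares the student from choosing only the brightest patches. Total fluorescence within it will reflect both the extent and the intensity of labeling, which suits the question, although it won't be an absolute measure of mineral density.

I wonder about stray light on a widefield microscope. Swallowed calcein can make the gut bright, but the gut lies well behind the jaw, as do the pharyngeal teeth. The jaw is superficial in a ventral view, thorough rinsing removes free dye, and unstained siblings show how much is autofluorescence. Fixed, nonsaturating settings keep the images comparable.

My remaining concern is that vitamin D3 might change overall growth, so that a brighter jaw simply belongs to a bigger larva. Body length is already in the analysis, which lets me judge mineralization relative to size. Randomizing within clutches and accounting for replicate dishes handles family and shared-water effects, and blinding protects the outlining.

I don't find a risk here that is likely to mislead the student or that calls for another control. I would go ahead with the protocol as it stands.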